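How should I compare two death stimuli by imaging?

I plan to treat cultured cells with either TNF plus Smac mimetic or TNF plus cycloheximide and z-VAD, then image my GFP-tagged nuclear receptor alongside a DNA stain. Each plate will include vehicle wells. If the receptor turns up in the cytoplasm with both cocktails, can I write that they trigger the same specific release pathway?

Best answer: That would take more evidence. A receptor can leave the nucleus selectively in one death setting and together with its relatives in another, and its own images look alike either way. Image a nuclear paralog under vehicle and both cocktails, matching cells, tag and timing. Where only your receptor moves, report selectivity relative to that paralog. Where both move, add an inert nuclear reporter: its escape suggests leakage or transport failure, while its retention suggests shared regulation. Then use single ingredients, inhibitors and mutants to pursue the pathway wherever release proves selective.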